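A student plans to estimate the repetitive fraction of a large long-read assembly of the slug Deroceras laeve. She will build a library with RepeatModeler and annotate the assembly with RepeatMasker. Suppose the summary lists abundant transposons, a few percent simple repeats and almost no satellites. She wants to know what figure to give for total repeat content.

**1. Can she report the summary's total?**

No. In the D. laeve assembly, this workflow produces a believable number while leaving most tandem repeat sequence undetected. Searching separately with Tandem Repeats Finder (TRF) adds more than a quarter of the entire assembly. A nearly empty satellite row is therefore no evidence that tandem arrays are scarce.

**2. How should she find the remainder?**

She should run standalone TRF, which needs no library. A workable input is a copy of the assembly with interspersed repeats changed to Ns, so they are not counted again. She should record her settings, because TRF reports nothing with a unit longer than the chosen maximum period.

**3. What goes in her report?**

One array can appear at several periods, so she must merge overlapping hits before calculating:

Repeat fraction = bases covered by TRF or RepeatMasker ÷ assembly length.

Subtracting RepeatMasker's own coverage, including simple and low-complexity hits, gives TRF's contribution. She should report the combined fraction and list that contribution beside it.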